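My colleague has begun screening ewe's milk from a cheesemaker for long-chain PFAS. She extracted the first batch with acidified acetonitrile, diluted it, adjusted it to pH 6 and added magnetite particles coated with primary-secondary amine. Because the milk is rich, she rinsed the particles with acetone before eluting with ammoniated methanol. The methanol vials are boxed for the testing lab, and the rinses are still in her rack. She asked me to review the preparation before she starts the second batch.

The box holds the wrong vials. Her sequence follows the logic of a weak anion-exchange cartridge, which keeps PFAS bound during an organic wash. Fe3O4-PSA can release long-chain PFAS into plain acetone within 30 seconds. Most of her analytes are probably in the rack, and the methanol could return a falsely reassuring result.

She should submit the acetone in fluoropolymer-free containers, warn the lab that it probably contains fat, and store the methanol. For the second batch, I recommend removing fat before the particles go in:

1. Spike 2 g of milk with labelled standards. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Spin it down, chill the supernatant at −20 °C for one hour, and filter away fat and protein.
3. Make a twentyfold aqueous dilution of 1 mL and set it to pH 6. The coating's positive charge disappears near pH 8.
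4. Vortex for ten minutes with 20 mg of particles, then pull them aside magnetically. Exceeding either figure can cost recovery.
5. Elute by sonicating for 30 seconds in 2 mL of acetone, and save this liquid. Going longer brings no dependable benefit.
6. Take out the particles, blow down nearly dry with nitrogen, and reconstitute in 200 µL of methanol in a polypropylene vial without a PTFE liner.

My expectation about the fractions is inferred, and the supporting work used only one laboratory's particles. Before risking more samples, she should take blanks and spiked control milk through her original sequence and analyse every liquid. Labelled standards go in after elution for this purpose, since earlier addition would mask incomplete release. Each fraction's percentage recovery is 100 × (amount found − unspiked amount) / amount added, adjusted for the aliquot. For routine use, she should aim for 70–120% corrected recovery and a relative standard deviation below 20%.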